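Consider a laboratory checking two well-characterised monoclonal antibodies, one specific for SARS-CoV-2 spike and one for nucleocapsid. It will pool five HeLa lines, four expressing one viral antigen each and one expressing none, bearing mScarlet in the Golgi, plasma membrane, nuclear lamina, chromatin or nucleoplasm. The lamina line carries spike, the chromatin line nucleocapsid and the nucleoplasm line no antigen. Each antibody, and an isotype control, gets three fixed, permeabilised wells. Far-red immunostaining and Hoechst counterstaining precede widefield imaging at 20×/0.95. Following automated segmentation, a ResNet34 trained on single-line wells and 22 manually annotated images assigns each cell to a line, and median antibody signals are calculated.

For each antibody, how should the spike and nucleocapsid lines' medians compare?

Because the lines share each well, they receive the same fixation, antibody concentration and imaging, so those errors largely cancel. What differs is the marker pattern used to identify them, and where each antigen lies.

Lamina, chromatin and nucleoplasm are all nuclear patterns and could be confused in widefield images. However, a 0.95 aperture should distinguish a nuclear rim from textured or diffuse fluorescence, and single-line wells supply reliable training labels. Wrongly assigned cells would have to approach half of a group to move its median between negative and positive. Occasional errors will shift it only slightly.

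Background might also cancel imperfectly, since mScarlet bleed-through or signal from adjacent cells could vary between lines. Far-red detection limits the former, the isotype wells reveal it, and the latter mainly affects cell edges. Neither is likely to rival specific staining of an expressed antigen, and permeabilisation makes both antigens accessible.

The anti-spike antibody should therefore give a high median in the lamina line, with the chromatin line near the antigen-free and isotype levels. The anti-nucleocapsid antibody should give the reverse, with chromatin high and lamina near background. The two positive medians need not be equal, because antigen abundance and antibody affinity differ.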